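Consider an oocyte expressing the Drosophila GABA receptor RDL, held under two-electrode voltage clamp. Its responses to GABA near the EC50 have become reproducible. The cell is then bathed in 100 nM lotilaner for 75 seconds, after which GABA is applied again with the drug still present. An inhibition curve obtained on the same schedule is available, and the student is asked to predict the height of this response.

Read the prediction from the curve, and expect roughly 30% of control. Such a reading misleads when lotilaner arrives together with low GABA at receptors that have never met it. The first peak then rises to about 130% of control, and inhibition appears only in later pulses. This oocyte, however, has already spent 75 seconds in the drug before GABA arrives, so block has developed and no overshoot is expected. The curve describes the same exposure, and the predicted peak is simply the control peak multiplied by the fraction remaining.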